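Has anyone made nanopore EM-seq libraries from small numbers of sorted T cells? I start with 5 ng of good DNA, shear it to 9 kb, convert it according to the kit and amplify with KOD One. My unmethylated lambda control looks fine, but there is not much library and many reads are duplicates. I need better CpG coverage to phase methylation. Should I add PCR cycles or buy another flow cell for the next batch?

Both would mostly give you further copies of the same molecules. Change the denaturation before APOBEC instead. The kit's 85 °C in 20% formamide probably nicks long strands, and a single nick makes a template useless. Each percentage point of formamide lowers the melting temperature by roughly 0.6 °C, so going to 67% easily pays for running five degrees cooler.

1. Elute the cleanup after TET2/BGT in 6.6 µL. If you already have more eluate, concentrate all of it.
2. Mix in 13.4 µL formamide.
3. Give it 10 minutes at 80 °C and move it straight to ice.
4. Assemble the normal 100 µL deamination in that tube. APOBEC copes with the resulting 13.4% formamide, so do not reduce it or wash it out.
5. Purify after deamination, amplify, and remove short products with 0.82–0.9 volumes of ProNex beads.

You should get more library, with a read N50 near 5 kb. These settings are not a proven optimum, and the complexity evidence is limited. Judge duplicates and coverage after downsampling to equal depth, since raw output may dip, and keep checking lambda.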